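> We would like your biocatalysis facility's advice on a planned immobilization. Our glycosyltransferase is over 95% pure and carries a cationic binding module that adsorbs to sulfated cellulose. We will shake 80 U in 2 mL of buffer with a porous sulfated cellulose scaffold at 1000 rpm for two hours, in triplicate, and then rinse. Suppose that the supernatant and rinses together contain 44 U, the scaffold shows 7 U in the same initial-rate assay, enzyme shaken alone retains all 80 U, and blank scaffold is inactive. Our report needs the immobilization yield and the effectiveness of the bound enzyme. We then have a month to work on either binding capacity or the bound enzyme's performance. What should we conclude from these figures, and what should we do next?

The usual arithmetic is easy enough. Of 80 U offered, 36 U disappeared from solution, giving a 45% yield, and 7 U out of 36 gives about 19% effectiveness. That would send me toward a month on pore diffusion or enzyme orientation. But it assumes that all the missing activity is on the scaffold.

Could it have gone elsewhere? The rinses are counted, and the inactive blank excludes background activity. Enzyme shaken alone keeps everything, which rules out ordinary instability and loss to the tube. However, that control lacks a solid scaffold being thrown around in 2 mL at 1000 rpm. The scaffold could whip in air or rub against the wall, inactivating enzyme that never stays bound. It could also shed sulfated material that inhibits this cationic protein in solution. Neither control would show those losses.

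How much could that matter? At one extreme, 45% of the protein is bound and works poorly. At the other, only about 9% is bound and works perfectly, while another 29 U worth sits inactive in the liquid. Both give exactly these figures, and they call for opposite projects. Poor performance in a porous carrier is common, so I lean toward the first, but not firmly enough to stake the month on it.

The preparation is over 95% pure, so protein mass can separate these cases. I would strip the rinsed scaffolds with salt followed by hot SDS, and quantify the released enzyme on a gel alongside the input and the uncentrifuged supernatant and rinses. That takes about a day. Around 55% of the protein remaining in the liquid, with the balance on the scaffold, would validate the usual calculation.

For now, I would report 45% and 19% as apparent values, with only the roughly 9% activity recovery measured directly. The protein balance comes next and decides the month: work on performance if about 45% is truly bound, or on binding capacity under gentler mixing if the figure is nearer 10%.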